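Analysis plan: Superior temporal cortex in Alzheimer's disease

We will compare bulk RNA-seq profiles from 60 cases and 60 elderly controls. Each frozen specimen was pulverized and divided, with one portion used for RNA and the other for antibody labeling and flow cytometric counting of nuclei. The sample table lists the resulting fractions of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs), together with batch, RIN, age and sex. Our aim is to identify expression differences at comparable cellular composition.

The fractions in this study come from counted nuclei, independently of the expression matrix. That determines how we treat OPCs. They are normally excluded when abundance is inferred from BRETIGEA markers in aged bulk cortex, because those genes barely correlate and different selections yield different scores. No marker expression score enters our table, so there is no gene list to test for coherence or to resample. All six types will be accounted for.

Because the fractions sum to one, neurons will serve as the reference. We will fit normalized expression, without earlier covariate correction, as:

`~ diagnosis + batch + RIN + age + sex + astrocyte + microglia + oligodendrocyte + endothelial + OPC`

Routine cytometry quality control will cover staining controls, doublet removal and adequate event counts for rare populations. We will test the diagnosis coefficient at a false discovery rate of 5% and present a model without the fractions alongside it. Significant genes will be described as tissue-level differences after adjustment for composition, without assigning them to a particular cell type.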